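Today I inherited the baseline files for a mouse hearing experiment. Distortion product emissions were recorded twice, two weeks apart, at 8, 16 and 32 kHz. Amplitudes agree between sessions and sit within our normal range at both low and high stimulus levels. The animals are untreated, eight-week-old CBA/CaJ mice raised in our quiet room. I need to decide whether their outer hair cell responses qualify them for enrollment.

Is there any reason to distrust these steady readings? In aging mice there would be, since outer hair cells can disappear over many months, often from the apex, while emissions hardly change. I would need cell counts before saying anything about survival in such ears. These mice, though, are eight weeks old, from a strain that hears well, with no drug or noise exposure. Age-related loss has had no time to build up, and the routine screen answers the question. I will record normal, repeatable baseline emissions and enroll them.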